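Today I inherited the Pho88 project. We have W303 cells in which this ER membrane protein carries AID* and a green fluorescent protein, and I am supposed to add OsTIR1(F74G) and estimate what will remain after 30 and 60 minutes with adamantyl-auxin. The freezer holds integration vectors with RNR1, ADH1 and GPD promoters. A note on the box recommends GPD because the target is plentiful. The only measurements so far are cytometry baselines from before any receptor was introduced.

I am going with ADH1. A plentiful target makes GPD tempting, but receptor is no longer limiting at the ADH1 level. Overshooting can mean more degradation in untreated cells and a larger residue in treated ones. I cannot assume that happens to every protein, so I will carry a GPD strain along as a check.

Before forecasting, I need to confirm that the tag is cytosolic and look up Pho88's abundance. Near the 80th to 90th percentile, I could hope for about 10% left at 30 minutes and under 5% at 60, despite its membrane location. In the top 5%, I should budget two hours or more. Those guides rest on few proteins.

I will treat growing cells at 0.5 µM and sample at 0, 15, 30, 60, 90 and 120 minutes. After subtracting untagged fluorescence, I will divide each reading by its time-zero value. One minus the ratio of time-zero signal to receptor-free signal gives me basal loss.

Should ADH1 disappoint, I will test RNR1 next, remembering that it suits highly abundant targets less well.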